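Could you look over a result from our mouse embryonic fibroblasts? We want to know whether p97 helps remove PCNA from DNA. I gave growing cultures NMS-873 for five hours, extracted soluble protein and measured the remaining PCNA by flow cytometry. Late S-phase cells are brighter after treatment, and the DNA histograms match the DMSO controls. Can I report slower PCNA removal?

First find out whether those cells are still advancing. Inhibiting p97 appears to stall all phases together, which preserves the histogram, so your PCNA could be sitting on unfinished DNA. That concern comes from human lines and needs testing in your fibroblasts at your dose.

Give parallel dishes 10 µM EdU for 25 minutes before any drug, and fix one immediately. Wash the others and add NMS-873 or DMSO. Collect them at 2.5 hours, at five hours and when a pilot shows that controls finish replicating. Stain for EdU, DNA and phospho-histone H3.

For labelled cells that have not divided, calculate (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Controls should climb from about 0.5 towards 1. Your deciding comparison is how far treated cells climb, along with how many reach 4N or return to G1. Also compare mitotic fractions, and measure synthesis with a final EdU pulse in separate dishes.

Normal progress and synthesis would make slower removal a reasonable interpretation. A lag means you cannot separate it from stalled replication, even among cells with equal DNA content.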